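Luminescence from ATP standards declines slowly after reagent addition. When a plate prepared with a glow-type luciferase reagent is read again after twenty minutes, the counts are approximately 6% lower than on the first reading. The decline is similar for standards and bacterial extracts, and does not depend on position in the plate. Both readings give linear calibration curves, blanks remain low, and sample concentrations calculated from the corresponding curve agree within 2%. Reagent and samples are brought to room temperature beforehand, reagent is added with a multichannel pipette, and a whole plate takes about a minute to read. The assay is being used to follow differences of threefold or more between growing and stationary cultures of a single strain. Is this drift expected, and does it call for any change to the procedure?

Yes, this drift is expected, and the procedure does not need to change. Glow reagents fade slowly as substrate is consumed, inhibitory products accumulate and the enzyme loses activity. A 6% loss in twenty minutes corresponds to a half-life of nearly four hours, which is ordinary for this type of reagent.

Over a one-minute read, the signal falls by only about 0.3%. Even a few minutes between the first and last reagent additions would contribute only about 1%, which is negligible beside a threefold difference. Standards and extracts also fade together, so the calibration cancels the decline, as your agreement within 2% shows.

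Just keep to the usual routine:

1. Include standards on each plate and calculate concentrations from the curve obtained in the same reading.
2. Continue bringing reagent and samples to room temperature, and add reagent to standards and samples in the same pass.
3. Read at roughly the same interval after addition, using the incubation time recommended for the kit.

One reading is enough, and no drift correction is needed. If you are interrupted and read a plate twenty minutes late, your own comparison shows that the results are still usable.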